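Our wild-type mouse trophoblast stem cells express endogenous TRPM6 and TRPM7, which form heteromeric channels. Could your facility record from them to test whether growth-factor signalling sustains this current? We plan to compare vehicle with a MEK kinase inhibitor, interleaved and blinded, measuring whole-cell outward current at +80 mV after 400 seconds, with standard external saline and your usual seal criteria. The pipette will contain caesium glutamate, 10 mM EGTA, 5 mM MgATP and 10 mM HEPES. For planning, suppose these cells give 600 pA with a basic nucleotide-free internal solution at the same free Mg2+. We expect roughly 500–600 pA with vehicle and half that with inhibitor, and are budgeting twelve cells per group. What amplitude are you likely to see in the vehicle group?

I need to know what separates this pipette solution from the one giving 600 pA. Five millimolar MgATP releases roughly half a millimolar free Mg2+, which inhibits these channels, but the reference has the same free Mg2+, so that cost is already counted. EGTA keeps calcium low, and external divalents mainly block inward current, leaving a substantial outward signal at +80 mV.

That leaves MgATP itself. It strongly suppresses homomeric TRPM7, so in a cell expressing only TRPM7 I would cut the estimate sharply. With TRPM6 present I can cut it less, but I still need to know where 5 mM falls on the inhibition curve of the native current. The reference was obtained without nucleotide, so it contains no information about that. Nor does the presence of heteromers tell me that they carry all the current or resist every dose.

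I cannot reason my way to that curve, and must rely on what has been found experimentally in this cell type. TRPM6 shifts it only about twofold, putting half-inhibition near 3 mM, and 5 mM typically removes about two thirds of the current. The complete resistance associated with overexpression is a poor guide here.

My forecast for the vehicle group is therefore around 200 pA, although the evidence behind that figure is narrow. The hoped-for drug effect shrinks to about 100 pA. Biological scatter may shrink with it, but seal leak will not, so the budget of twelve cells needs another look.

I would record with 1–2 mM MgATP instead, retaining a substrate supply for phosphorylation. A short run against the nucleotide-free solution would show how much current survives, and I would fix the group size from those recordings before starting the blinded comparison.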